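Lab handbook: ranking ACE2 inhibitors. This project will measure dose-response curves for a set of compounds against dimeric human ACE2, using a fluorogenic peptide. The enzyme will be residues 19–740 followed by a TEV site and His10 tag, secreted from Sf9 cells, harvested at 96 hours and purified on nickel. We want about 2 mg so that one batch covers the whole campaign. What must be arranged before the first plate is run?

Most people would grow a standard culture, load it on nickel and, if little came off, make fresh baculovirus. That misses the problem. This ectodomain is a zinc carboxypeptidase that removes its own C-terminal His tag in culture. Secretion is normal, yet both nickel recovery and anti-His blots suggest failed expression. Use the following procedure.

1. Keep the wild-type sequence. The T371W mutation preserves the tag and gives about 10 mg/L, which makes it the choice when activity is unnecessary. It works by obstructing the substrate pocket, so it is unsuitable for ranking inhibitors, even though a little activity remains.

2. Budget for 1 mg/L or less. This is at least ten times the culture volume the mutant would need. For 2 mg, two litres is the minimum, and you should allow more.

3. Add EDTA to 1 mM at baculovirus infection. The enzyme depends on zinc, and chelation protects the tag while protein accumulates. Adding EDTA only at harvest cannot put back residues already removed.

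4. Harvest at 96 hours and purify on EDTA-resistant nickel resin. EDTA strips the metal from ordinary resin, which would leave even tagged protein in the flow-through.

5. Keep the purified protein in 100 µM EDTA. This continues to protect the tag during storage.

6. Before assaying, dilute the EDTA to 1 µM, a hundredfold dilution from storage buffer. This allows the zinc in the next step to exceed the chelator.

7. Incubate with 10 µM zinc chloride for 30 minutes at room temperature. This restores the catalytic metal. Without it, low rates could reflect zinc-starved enzyme and spoil the curves.

Do not add T371W to this procedure in the hope of raising the yield, because the mutant produces just as little in EDTA. Book the larger wild-type culture, and reactivate an aliquot before each set of plates.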